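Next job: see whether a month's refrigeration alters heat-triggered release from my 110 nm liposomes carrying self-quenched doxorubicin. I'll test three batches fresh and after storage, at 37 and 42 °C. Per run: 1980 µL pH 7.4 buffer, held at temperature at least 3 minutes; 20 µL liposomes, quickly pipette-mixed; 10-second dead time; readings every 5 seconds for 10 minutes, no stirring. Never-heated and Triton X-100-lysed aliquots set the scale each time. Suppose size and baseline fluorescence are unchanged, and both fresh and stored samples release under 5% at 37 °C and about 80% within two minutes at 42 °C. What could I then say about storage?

I could say that a month's refrigeration caused no detectable change in heat-triggered release in these three batches. The stored liposomes would still hold their drug for ten minutes at 37 °C and release about 80% within two minutes at 42 °C in this buffer.

The measurements cover the likely ways for storage to do harm. Unchanged size argues against aggregation or fusion. Unchanged baseline fluorescence argues against leakage in the refrigerator, since escaped doxorubicin would be dequenched and raise the never-heated reading. That matters because rescaling each run could otherwise hide lost drug. The two temperatures then show that both retention and triggering survive.

The lack of stirring is not a real difficulty. The sample is mixed at the start, 110 nm liposomes do not settle in ten minutes, and the drug dequenches as it leaves them. Adding 20 µL of even fridge-cold stock cools the 2 mL by only about 0.4 °C, which is too little to make an altered formulation look intact. The dead time hides the first ten seconds, so I would not quote an initial rate for any burst within it, but the amount released by two minutes is unaffected.

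I would report the paired fresh and stored values for each batch, overlay the curves, and conclude that size, drug retention and thermal release were preserved over one month of refrigerated storage.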